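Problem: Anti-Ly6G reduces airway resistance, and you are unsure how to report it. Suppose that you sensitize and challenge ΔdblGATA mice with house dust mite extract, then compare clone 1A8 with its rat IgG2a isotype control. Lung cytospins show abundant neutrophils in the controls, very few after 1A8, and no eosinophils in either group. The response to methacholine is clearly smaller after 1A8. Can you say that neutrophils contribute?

Yes. This kind of result can mislead in eosinophil-rich lungs, where 1A8 can lower eosinophils along with neutrophils and either loss might explain the change. Your ΔdblGATA mice lack eosinophils with or without treatment, so eosinophil loss cannot account for the difference between groups. The cytospins already show that neutrophils were removed, and no additional depletion arm is needed. Compare the methacholine curves as planned, present the cell counts alongside them, and report that neutrophils contribute to airway hyperresponsiveness in these mice.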